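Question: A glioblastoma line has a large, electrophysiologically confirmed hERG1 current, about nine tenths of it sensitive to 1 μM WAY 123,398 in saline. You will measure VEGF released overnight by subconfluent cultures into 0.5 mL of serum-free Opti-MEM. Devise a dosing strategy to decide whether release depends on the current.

Model answer: One might first doubt that the line has functional channels, but the recordings settle that. Less secure is the step from the solution used for calibration to the one used for testing. An inhibitor may lose activity on such a move, making an important target look irrelevant.

In warm Opti-MEM, even without serum, this blocker weakens within minutes, possibly through binding or degradation. At 1 μM, VEGF could therefore appear unaffected simply because too much current remains.

Dosing should follow block measured in the medium itself. Incubate a 1 to 40 μM series in Opti-MEM for 15 minutes, and separately overnight with cells. Apply these solutions, fresh saline equivalents and drug-free medium to clamped hERG1 cells, reading tails at −120 mV after 10 seconds at 0 mV. Treat the cultures with a series that includes a dose still strongly blocking by morning. Confirm any fall with a second blocker, and accept a null only where block was verified.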